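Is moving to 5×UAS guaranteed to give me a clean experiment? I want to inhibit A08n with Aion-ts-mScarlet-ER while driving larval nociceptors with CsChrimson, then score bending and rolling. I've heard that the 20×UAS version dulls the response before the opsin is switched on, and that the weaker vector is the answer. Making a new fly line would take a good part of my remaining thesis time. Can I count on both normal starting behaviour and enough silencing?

It isn't guaranteed, but it is the line to make. In larvae with your combination of neurons and stimulus, 20×UAS enhanced Aion impairs nociceptive behaviour ahead of activation, and 5×UAS is enough to inhibit that behaviour after blue light. You needn't worry that only the strong vector can silence.

The support for the baseline problem is a single type of behavioural test, and its mechanism hasn't been established. The candidates are current through the unlit channel, stress from the fusion protein and accidental light exposure. Reducing expression should help in each case, which makes it a better bet than keeping 20×UAS and darkening the room further.

Here is how to do it.

1. Put Aion-ts-mScarlet-ER into pUAST-AttB, which has 5×UAS, and integrate it at attP2.
2. Cross in your drivers and CsChrimson. In parallel, produce larvae with everything except the Aion transgene.
3. Grow both sets in the dark at 25 °C on yeast paste with 5 mM all-trans-retinal. Collect and position them under dim red light.
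4. Give the nociceptor stimulus and record bending and rolling before Aion has had any activating light. Do this in your real experiment, so that it costs you no separate pilot.
5. Apply 460 nm light for 30 s, taking 0.08 mW/cm² as your initial setting, and stimulate again.
6. Close the channel with 595 nm light, initially at 7 mW/cm², and stimulate a final time. Separate the steps with 30 s of darkness.
7. Have the recordings scored without their labels.

Step 4 tells you whether your own line starts out healthy. Should it respond less than the larvae without Aion, try lowering expression further. The result to expect is a comparable baseline followed by a drop after blue light, so order the 5×UAS line now and use that drop as your thesis measurement.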